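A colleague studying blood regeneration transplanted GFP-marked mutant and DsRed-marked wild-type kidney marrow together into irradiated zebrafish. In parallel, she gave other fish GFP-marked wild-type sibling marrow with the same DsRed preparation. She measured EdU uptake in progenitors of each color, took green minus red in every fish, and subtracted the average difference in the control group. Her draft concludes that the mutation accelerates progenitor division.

Her controls are right, but her calculation establishes only a competitive advantage. Progenitors share niches and growth factors, so mutants could produce the same corrected gap by slowing the red cells.

She should plot all four EdU fractions, then compare green with green and red with red across the groups, using fish as replicates for confidence intervals. A green increase supports faster mutant division under competition. A red decrease means that suppressed neighbors account for that much of the gap. Neither can be assumed in zebrafish, but her existing files allow both checks.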